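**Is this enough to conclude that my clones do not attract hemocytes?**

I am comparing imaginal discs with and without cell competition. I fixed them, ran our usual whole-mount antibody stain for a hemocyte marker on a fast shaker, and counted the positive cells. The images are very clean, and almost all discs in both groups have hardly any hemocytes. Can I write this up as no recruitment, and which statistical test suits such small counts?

Repeat it with a gentle wash series before running any test. Hemocytes sit on the disc's exterior, and your shaker may have removed even the recruited ones.

Use a nuclear hemocyte reporter and include a known recruiting genotype. After fixing (4% paraformaldehyde, 30 minutes, room temperature), rotate slowly in PBS with 0.1% Tween-20. Mount each group after every 10-minute wash from zero to five, and after your whole antibody procedure. Plot the counts. If positives keep cells through gentle washes but emerge bare from staining, your procedure is too harsh.

Resist dropping washes altogether, because loose cells make unwashed controls high and unpredictable. Three or four usually clear that background while sparing recruited cells. Controls losing more than competing discs is precisely the effect you want to detect.

Choose the point with low, tight controls and populated positives, then keep it for new samples. Results across labs are inconsistent, so rely on your own curve and check for larger, flattened-looking nuclei too. Report wash-resistant hemocytes per disc alongside wash number, length and agitation.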